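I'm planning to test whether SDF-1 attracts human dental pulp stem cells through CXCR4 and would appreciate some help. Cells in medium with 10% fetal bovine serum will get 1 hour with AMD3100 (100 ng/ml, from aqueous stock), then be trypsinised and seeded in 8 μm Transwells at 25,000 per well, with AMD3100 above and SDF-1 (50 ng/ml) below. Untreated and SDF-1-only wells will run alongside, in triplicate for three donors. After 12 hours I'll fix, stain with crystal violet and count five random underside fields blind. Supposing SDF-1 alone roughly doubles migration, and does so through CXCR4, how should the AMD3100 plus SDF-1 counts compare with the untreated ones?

AMD3100 prevents SDF-1 from activating CXCR4, so it should remove the extra migration caused by the chemokine while leaving background movement largely intact.

One concern is that the drug could impair movement generally, lowering counts in a way that resembles a specific block. To erase a doubling by that route alone, it would have to halve motility. However, 100 ng/ml is only about 0.13 to 0.2 μM, depending on the salt form, and this selective antagonist is ordinarily tolerated at far higher concentrations. Blocking the cells' own SDF-1 signalling might trim the baseline, but a large general impairment is unlikely. AMD3100-only wells would measure any such shift.

The opposite concern is incomplete blockade, since trypsinisation and washing will remove some of the pretreatment drug. Fresh AMD3100 in the upper chamber restores exposure, however. It will gradually dilute into the lower chamber, but it starts at roughly 20 to 30 times the molar concentration of SDF-1 (about 6 nM), within the range that inhibits CXCR4 signalling. A small residual response is plausible, while failure to inhibit is unlikely.

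The AMD3100 plus SDF-1 counts should therefore be close to the untreated counts, perhaps somewhat above them, and clearly below those with SDF-1 alone. With each donor's untreated count set to 1 and SDF-1 alone at 2, a rough expectation is 1.0 to 1.4.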